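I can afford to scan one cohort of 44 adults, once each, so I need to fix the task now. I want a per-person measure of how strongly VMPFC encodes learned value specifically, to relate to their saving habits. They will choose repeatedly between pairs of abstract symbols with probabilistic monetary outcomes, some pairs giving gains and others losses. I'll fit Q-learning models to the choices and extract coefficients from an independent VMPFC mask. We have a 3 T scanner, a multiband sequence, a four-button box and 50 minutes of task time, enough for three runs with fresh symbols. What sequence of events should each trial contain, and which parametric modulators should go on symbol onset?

With 44 people scanned once, anything I fail to measure during the task cannot be separated from value afterwards. The obvious trial is symbols, choice and outcome, with chosen Q as the modulator. But a trial with high chosen value is usually also one on which the person feels sure of the answer, and VMPFC activity tracks confidence too. A correlation with saving could then reflect how strongly people signal certainty.

The loss pairs help, because someone can be sure of the better symbol while expecting to lose money. They probably won't separate the two fully, since people tend to feel less confident about losses, and both quantities rise as choices improve. Deriving confidence from the Q difference would only recycle the model and miss individual biases. I need a rating on each trial, and four buttons allow that.

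Other worries look smaller. Randomising symbol sides balances motor responses, and fresh symbols repeat the learning curve so that value is less tied to time in the scanner. Outcome responses could leak into the symbol estimate, but jitter and separate regressors should handle that. Rating might itself encourage self-monitoring, which I accept because confidence would be present anyway.

At about twelve seconds per trial, three sixteen-minute runs give 240 trials. Each run can hold two gain and two loss pairs, interleaved and shown twenty times each.

I will present the symbols for up to three seconds for the choice, highlight the selection briefly, and collect a four-level confidence rating within two and a half seconds. A jittered delay averaging two seconds, a one-second outcome and a jittered interval averaging three seconds follow. Symbol onset gets chosen Q, rated confidence and reaction time, entered together without serial orthogonalisation, with Q in common monetary units across people. Rating and outcome get their own regressors, with prediction error on the outcome. The chosen Q coefficient is my measure. Before scanning, I will pilot the task behaviourally to check that value and confidence are separable. I am fairly confident this improves specificity, but less sure that 44 people will reveal a modest link to saving.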